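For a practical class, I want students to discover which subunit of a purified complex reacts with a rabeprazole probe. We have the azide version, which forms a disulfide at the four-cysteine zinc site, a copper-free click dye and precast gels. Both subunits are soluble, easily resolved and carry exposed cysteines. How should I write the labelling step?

Your students will deduce where a reversible tag attached from where they later find it. Anything that keeps shining after moving can mislead that way. In worms, a fluorescent label follows surface receptors into the cell, so much of the apparent surface signal is probably internal.

Here, exposed thiols can pull the probe off the zinc site, discarding or keeping it. The class could see a smeared target beside a fluorescent partner and choose wrongly.

Have them add fresh N-ethylmaleimide together with the probe. It blocks free thiols but mostly spares zinc-bound ones, which still get labelled. Try 0, 1, 10 and 50 mM yourself, and adopt the lowest giving a sharp, selective band. Specify reductant-free, chelator-free buffer, 2 µM probe for ten minutes, immediate clicking and a non-reducing gel.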